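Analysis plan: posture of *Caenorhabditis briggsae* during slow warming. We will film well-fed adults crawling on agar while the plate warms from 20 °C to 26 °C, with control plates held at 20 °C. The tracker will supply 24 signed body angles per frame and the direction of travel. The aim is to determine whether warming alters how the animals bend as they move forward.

A quick verdict of "no effect" from summed absolute angles could overlook a real response. In food-deprived *C. elegans* adults crawling forward, gradually falling oxygen lowers undulation and raises turning, yet that total shifts only slightly. Why so little? Probably the opposing changes cancel. Our plan does not depend on that explanation, because measuring the two separately reveals them regardless. The masking is not established for warming, fed animals or *C. briggsae*, so we will treat a flat total as inconclusive.

1. Retain forward-crawling frames with reliable midlines.
2. Obtain one set of basic shapes, or eigenworms, by principal component analysis of pooled wild-type *C. briggsae* postures, and use it for both groups.
3. Subtract each angle's time average and project onto the eigenworms. Reconstruct undulation from the first two and turning from the remainder, restoring the means afterward.
4. Sum absolute angles per frame for each mode and the original posture.

With animals as replicates, we will compare all three amplitudes between groups over the warming period and base our conclusion on them together.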